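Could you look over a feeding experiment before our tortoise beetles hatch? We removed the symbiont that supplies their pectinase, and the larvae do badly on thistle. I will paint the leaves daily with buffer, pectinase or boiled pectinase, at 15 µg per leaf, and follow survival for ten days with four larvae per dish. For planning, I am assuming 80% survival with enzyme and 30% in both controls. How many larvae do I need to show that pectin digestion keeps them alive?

First, plan for boiled enzyme to rescue some larvae, and add a group given 15 µg of serum albumin. Your larvae can barely reach the protein behind cell walls, so a little on the surface can matter. Active enzyme versus buffer would then overstate catalysis.

The evidence is limited to one species, plant and dose, so pilot both protein controls if you can. Otherwise, assume the midpoint, 55%. For 80% power at two-sided α = 0.05, each group needs n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², where p₁ and p₂ are survival proportions. Separating 30% from 55% takes about 58 larvae, but separating 30% from 45% takes 160. With four per dish, multiply by 1 + 3ρ, where ρ is the within-dish correlation.

Use one wetting agent throughout. Verify that boiling abolishes activity and that the active enzyme works in that agent and in the gut. Add a galacturonic acid group to see whether the product itself nourishes.

Finally, fit a Cox model accounting for dishes. Read catalysis from active versus boiled, and the protein benefit from albumin versus buffer.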